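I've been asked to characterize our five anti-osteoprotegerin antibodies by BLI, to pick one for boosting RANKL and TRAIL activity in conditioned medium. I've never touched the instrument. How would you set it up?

Set it up as a blocking assay, since the tightest binder may not block either ligand. Ask the instrument's manager to supervise your first run. Typical settings are 25 to 30°C, 1,000 rpm and 200 µl per well in a black plate, using PBS with 0.1% BSA and 0.02% Tween 20. Soak streptavidin sensors for ten minutes first.

Load lightly biotinylated osteoprotegerin (OPG) at 2 to 5 µg/ml to about 0.5 to 1 nm. Take a 60 second baseline, saturate with 200 nM antibody for five minutes, then dip into 50 nM RANKL or TRAIL containing the same antibody concentration. Use fresh sensors for each ligand, with no-antibody, isotype and unloaded controls. Good blockers suppress both ligand signals.

Because your medium probably contains preformed complexes, also reverse the order: bind ligand first, then compare dissociation in antibody, isotype and buffer. Do this for both RANKL and TRAIL, since an antibody that frees one may leave the other bound. Antibody binding adds signal and can mask release, so confirm on an OPG-coated plate, detecting retained ligand with an anti-ligand antibody. If you need affinities, capture each antibody on anti-Fc sensors and run about 1 to 100 nM untagged or His-tagged OPG, treating values as apparent because OPG dimerizes.

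Choose between the best two in your actual medium, using RANKL reporter and TRAIL killing assays. If they block but release little of either ligand, add antibody during conditioning.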